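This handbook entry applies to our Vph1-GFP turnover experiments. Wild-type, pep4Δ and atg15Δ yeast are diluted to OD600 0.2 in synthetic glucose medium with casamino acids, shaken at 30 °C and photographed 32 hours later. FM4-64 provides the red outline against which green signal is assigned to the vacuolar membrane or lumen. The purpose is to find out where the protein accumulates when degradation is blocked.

At 32 hours these cultures are in early stationary phase, when dye delivery is slow.

1. Chase wild type for about 3 hours, because the log-phase 30 minutes leaves dye in transit.
2. Test each mutant at 3, 4 and 5 hours, because both lag behind wild type and often remain partly labelled at 3.
3. Select each strain's shortest chase with rims confirmed by transmitted light, since these times are only loosely established.
4. Stagger pulses to finish together, because turnover continues meanwhile.
5. Locate poorly labelled vacuoles independently, since longer chases may also fail.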